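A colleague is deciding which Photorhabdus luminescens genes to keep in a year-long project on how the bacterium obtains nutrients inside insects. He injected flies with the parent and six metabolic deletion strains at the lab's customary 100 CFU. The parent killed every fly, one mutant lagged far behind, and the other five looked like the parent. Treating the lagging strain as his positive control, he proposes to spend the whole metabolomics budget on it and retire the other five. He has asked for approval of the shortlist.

Retest the five strains just below the fully lethal dose before retiring any of them. The shortlist treats them as true negatives, yet an inoculum that kills every fly can hide a moderate loss of virulence. The positive control does not settle this, because a badly impaired strain can stand out while milder ones remain hidden. The project could therefore omit pathways that matter.

He should take the parent through threefold dilutions to find 90–95% mortality, then run the panel at that level and threefold above it. Each group needs more than 50 flies, a plate count confirming its dose, and about four days of observation. Each mutant should be compared by log-rank test with the parent injected that day at the same dose, with timing and final survival both recorded.

The budget can be assigned once independent cultures agree. Genes whose loss matters at both doses are the stronger candidates, and those whose loss matters only at the lower dose remain as probable smaller contributors. Strains that still match the parent can reasonably take lower priority.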